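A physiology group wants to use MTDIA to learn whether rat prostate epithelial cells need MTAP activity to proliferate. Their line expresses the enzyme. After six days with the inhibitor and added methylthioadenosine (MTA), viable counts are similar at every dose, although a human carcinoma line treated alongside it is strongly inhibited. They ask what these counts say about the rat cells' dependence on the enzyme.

A cell count reflects all the growth that has occurred since plating. Controls growing at rate g reach N₀ exp(gt) cells at time t. Inhibiting MTAP is thought to slow growth partly through MTA accumulation, which cells may buffer for a time, possibly by producing more enzyme.

As a simple model, let a dose have no effect until a lag L has passed, and then reduce the growth rate by d. The treated-to-control ratio R equals 1 during the lag. Afterward, it follows R = exp[−d(t − L)], reaching 0.5 at t = L + (ln 2)/d.

If the lag lasts six days or more, even a potent dose gives R = 1 on day 6. Replication cannot change this, and the human control has its own lag. Once the lag ends, progressively weaker doses cross 0.5, so an unmeasurable IC50 can become nanomolar by day 12. The procedure follows from these relations.

1. Because t must comfortably exceed L, treat for at least 12 days. The present experiment chiefly lacks this step.
2. Because cellular MTA diffuses away, d depends on the external supply. Combine a wide inhibitor range, starting around 1 nM, with 0, 10 and 20 µM MTA, including MTA-only controls.
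3. Because exposure must stay steady, renew medium, inhibitor and MTA every 48 hours.
4. Because controls must keep growing, count a small aliquot on days 4, 8 and 12 and move the rest into larger vessels.
5. Divide each total by the product of the fractions previously retained. Calculate R against the matching control, and report the dose giving 0.5 with its day and MTA concentration.
6. Repeat inconsistent points, and extend the run until the IC50 stops falling.

Twelve days is a starting point drawn from few human lines, so the rat timing needs its own check. Until the cells stay flat over the full course, their dependence remains unresolved.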